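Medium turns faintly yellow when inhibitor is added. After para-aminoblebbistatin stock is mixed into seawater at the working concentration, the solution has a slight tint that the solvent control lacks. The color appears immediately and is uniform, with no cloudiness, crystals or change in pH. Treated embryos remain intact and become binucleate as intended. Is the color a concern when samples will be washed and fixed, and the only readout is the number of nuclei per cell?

No, the color is not a concern. Para-aminoblebbistatin is itself yellow, so a faint, uniform tint is expected when it dissolves, and your binucleate embryos show that it is working. Washing and fixation will remove the free compound, and any trace left should not interfere with counting nuclei, including with DAPI or Hoechst. Carry on with the protocol as it is.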